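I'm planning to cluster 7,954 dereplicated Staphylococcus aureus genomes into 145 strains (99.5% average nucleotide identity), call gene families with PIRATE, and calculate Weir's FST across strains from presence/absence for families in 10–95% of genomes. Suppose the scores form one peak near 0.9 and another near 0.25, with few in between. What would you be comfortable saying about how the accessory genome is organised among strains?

If I reported two kinds of accessory gene and turned out to be wrong, where would the error have entered? My first suspect is the statistic, since gene frequency can constrain FST and might create peaks by itself. However, these families occur in roughly 800 to 7,550 genomes. If membership were unrelated to strain, the corrected estimator would sit near zero throughout that range. A peak at 0.9 requires strains to be almost uniformly positive or negative, which frequency alone cannot produce. Shuffling the strain labels should collapse it.

What would that shuffle miss? Strain sizes are probably very uneven, and a few large lineages will carry much of the weight, while singletons reveal nothing about variation within strains. That could shift the peaks and move individual genes between them. To erase the pattern, though, the large lineages would have to be quite unrepresentative, and the contrast would still be real within them. Subsampling the well-represented strains equally would show how widely it applies.

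I also wonder whether fragmented assemblies could manufacture the low peak by dropping genes at random. A gene fixed in half the strains would need to be missed in more than half its carriers to fall to about 0.25. That might happen for some repetitive families, but hardly for an entire mode in reasonable assemblies.

I would be comfortable saying that intermediate-frequency accessory genes fall into two broad classes. One is strain-concentrated, being nearly fixed in some strains and nearly absent from others. The other is strain-diffuse, varying mostly within strains while retaining some lineage structure. This fits stable lineage inheritance alongside frequent turnover of elements such as phages and plasmids, although annotation and mapping gains and losses onto a tree would be needed to support that mechanism. High FST need not mean unique to one strain, linked genes are not independent events, and the conclusion does not cover families below 10% frequency.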